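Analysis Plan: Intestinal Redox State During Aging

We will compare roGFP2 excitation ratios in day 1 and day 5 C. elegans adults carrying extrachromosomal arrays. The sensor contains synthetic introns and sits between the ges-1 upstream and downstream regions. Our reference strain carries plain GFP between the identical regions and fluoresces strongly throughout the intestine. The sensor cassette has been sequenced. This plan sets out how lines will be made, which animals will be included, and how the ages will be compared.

Lines will be made in the standard way. A construct built from flanks can miss its target tissue when the pattern depends on elements in the gene's own introns. This happens with glb-12 in the somatic gonad, where synthetic introns are no substitute and the native ones can be co-injected as short PCR products at 2–6 ng/µL each. Our reference strain, however, already gives intestinal expression from the identical flanks with only GFP between them. No intron fragments are therefore needed.

We will inject the sensor at 50 ng/µL with myo-2p::mCherry at 2.5 ng/µL and keep three independent lines. At each age, we will image at least ten animals per line with fixed settings. Because arrays are mosaic, only animals with clear intestinal sensor signal will be included.

Each channel will be corrected for autofluorescence using age-matched nontransgenic worms. We will then calculate one ratio per animal, dividing the signal excited at 405 nm by that excited at 488 nm, and compare log ratios between ages with line as a blocking factor.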